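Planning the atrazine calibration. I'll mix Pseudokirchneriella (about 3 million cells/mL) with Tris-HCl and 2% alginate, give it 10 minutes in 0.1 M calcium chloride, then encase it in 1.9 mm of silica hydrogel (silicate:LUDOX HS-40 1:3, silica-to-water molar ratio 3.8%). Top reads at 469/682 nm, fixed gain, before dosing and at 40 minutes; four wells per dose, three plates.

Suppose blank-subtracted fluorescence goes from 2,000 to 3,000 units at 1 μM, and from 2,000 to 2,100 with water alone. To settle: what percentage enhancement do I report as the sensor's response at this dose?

Atrazine blocks electron transfer out of photosystem II, so more of the absorbed light is re-emitted as fluorescence, and a rise is the expected response. Could scattering in 1.9 mm of silica distort its size? The gel will lose some excitation and emitted light, but each well is compared with itself through the same layer at the same gain. If it lost, say, 20% of the signal, both blank-subtracted readings would be multiplied by 0.8 and their ratio would be unchanged. To matter, transmission would have to change over the 40 minutes, and differently in dosed and control wells. Micromolar atrazine has no plausible way of doing that, and the water wells cover any drift from adding liquid or from gel ageing.

The dosed wells rise by (3,000 − 2,000)/2,000 = 50%, and the water wells by (2,100 − 2,000)/2,000 = 5%. I'll calculate this per well, average the four wells, subtract each plate's water value, and give the mean and spread across the three plates.

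The response to report at 1 μM is a control-corrected enhancement of 45% of initial fluorescence.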